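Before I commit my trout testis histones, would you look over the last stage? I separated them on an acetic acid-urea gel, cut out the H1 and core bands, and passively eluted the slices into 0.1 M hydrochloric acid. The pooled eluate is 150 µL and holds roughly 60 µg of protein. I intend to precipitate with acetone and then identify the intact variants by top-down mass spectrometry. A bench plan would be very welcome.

The detail that matters is your eluent, 0.1 M hydrochloric acid. Acetone becomes a concern when histones leave the gel in basic SDS buffer. There, H1 can disappear and +98 Da satellites can form, probably because base turns acetone into reactive condensation products, and I would advise 25% trichloroacetic acid instead. Your eluate is strongly acidic and free of SDS, so keep your plan.

1. Reserve 10 µL for comparison, and transfer the other 140 µL to a polypropylene tube, leaving any gel fragments behind.
2. Mix with 1,120 µL of prechilled acetone and store overnight at −20 °C.
3. Sediment the histones for 15 minutes at 16,000 × g and 4 °C, then draw off the supernatant.
4. Rinse twice with 500 µL of cold acetone, centrifuging after each rinse.
5. Let the solvent evaporate and dissolve the protein in LC-MS water, ready for dilution into your injection solvent.

As a routine recovery check, run matching proportions of the reserved eluate and the finished sample in neighboring gel lanes.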